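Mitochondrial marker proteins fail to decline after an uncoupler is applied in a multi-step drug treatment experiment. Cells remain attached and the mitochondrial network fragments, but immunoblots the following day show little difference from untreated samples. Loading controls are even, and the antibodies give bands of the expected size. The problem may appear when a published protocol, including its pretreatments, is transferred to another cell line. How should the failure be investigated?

The likeliest cause is too little Parkin in the new line (HeLa has essentially none), since fragmentation occurs without it. Blot for Parkin and compare the original line alongside, with and without pretreatments. Carried-over bafilomycin blocks degradation, while cycloheximide or N-acetylcysteine can prevent PINK1 accumulation. BAPTA-AM, if used, can inhibit mitophagy and, at a routine 10 µM, may stall autophagy generally, so retitrate it in the new line.

Next, check sustained depolarisation with TMRE, because serum binds uncouplers. Titrate CCCP over 5 to 20 µM, or use 1 µM each of antimycin A and oligomycin.

A blot at 3 hours separates these causes. Absent phospho-Ser65 ubiquitin suggests inadequate depolarisation or PINK1 activation. Phospho-ubiquitin without MFN2 loss implicates Parkin, so try expressing it. If both respond, check lysosomal flux using LC3-II with and without bafilomycin.

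Endogenous mitophagy may be too modest for blots. Follow COX II and HSP60 to 48 hours, then fall back on mt-Keima.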